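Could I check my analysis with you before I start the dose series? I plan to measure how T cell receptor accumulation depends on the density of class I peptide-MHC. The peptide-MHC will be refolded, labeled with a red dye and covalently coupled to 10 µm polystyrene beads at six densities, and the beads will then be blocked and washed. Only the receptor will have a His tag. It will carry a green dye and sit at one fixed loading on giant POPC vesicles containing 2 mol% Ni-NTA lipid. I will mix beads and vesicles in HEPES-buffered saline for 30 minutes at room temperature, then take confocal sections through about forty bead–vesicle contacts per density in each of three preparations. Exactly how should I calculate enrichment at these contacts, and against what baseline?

My starting point is green intensity at the contact divided by that on the same vesicle's free membrane, which cancels differences in loading and brightness. I want to see whether anything here breaks that ratio.

The contact could drain its own baseline. Assuming a vesicle 20 µm across and a contact 3 µm across, the contact occupies 1.5²/(4 × 10²), or about 0.6%, of the surface. Tenfold enrichment would lower the free density by roughly 9 × 0.6%, or 5%. Larger contacts would drain more, but the remaining free receptor is what bound receptor exchanges with, so it is still the right denominator.

Could I be seeing receptors that haven't arrived yet? Assuming diffusion at 1 µm²/s, exploring the vesicle takes roughly its radius squared over that coefficient, 100/1 = 100 seconds. Even several times slower fits within 30 minutes, although late-forming contacts could lag.

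Direct nickel capture of the ligand seems unlikely because it has no His tag, and covalent coupling prevents it from migrating. Optics concern me more. Polystyrene refracts strongly and could distort the contact signal, while red bleed-through or energy transfer could bias it with increasing dose.

I would use E = (contact − background)/(free membrane − background), taking mean intensities along equal-width membrane traces in one unsaturated section through the contact's centre. Choose free membrane away from beads and at a similar orientation, to limit polarization effects. Average contacts within vesicles, then within preparations, and plot against measured red intensity, with three independent replicates per density.

I am fairly confident in this baseline and expect E to rise from about one, possibly reaching a plateau. My two precautions are to measure contact background at each density using vesicles carrying unlabeled receptor, and to image blocked, ligand-free beads touching labeled vesicles to establish what E reads without specific binding.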